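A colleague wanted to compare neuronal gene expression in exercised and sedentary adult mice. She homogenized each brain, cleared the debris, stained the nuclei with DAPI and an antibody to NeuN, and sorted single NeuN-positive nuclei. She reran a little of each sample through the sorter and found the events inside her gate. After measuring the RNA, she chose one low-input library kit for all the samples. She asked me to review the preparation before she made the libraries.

My review was that she should proceed as planned.

Adult neuron preparations deserve suspicion when the neurons are simply whatever passes through a magnetic column after labeling with a non-neuronal antibody cocktail. That approach can reach 90% purity or better, but poorly labeled endothelial cells and oligodendrocytes also pass through. Laboratories have mixed results with it, so its users should test Cldn5 and Olig2 against Map2, then add CD31 MicroBeads for lingering endothelium or try prior anti-O4 depletion for oligodendrocytes.

She, however, collected single nuclei because they carried NeuN. An endothelial or oligodendrocyte nucleus that bound no antibody fell outside her gate and went to waste. Escaping the label cannot earn a nucleus a place in her sample, so extra depletion has nothing to correct. Those beads also recognize cell surfaces, which her homogenization removed.

Her reanalysis is the usual check on a sort, and it was satisfactory. She has also matched the kit to her measured RNA and kept it the same in both groups. The libraries can be made now.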